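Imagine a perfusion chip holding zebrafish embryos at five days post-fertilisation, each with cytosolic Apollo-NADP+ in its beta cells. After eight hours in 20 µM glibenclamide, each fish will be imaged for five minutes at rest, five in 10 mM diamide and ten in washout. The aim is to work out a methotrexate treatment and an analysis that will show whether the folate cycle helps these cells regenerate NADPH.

Add 50 µM methotrexate for only the last hour of stress, and measure the plateau as well as half-time.

To see why, start from the sensor, whose anisotropy, r, falls as NADP+ rises. Call the baseline B, the diamide minimum D and the recovered level P. Half-time is the time taken to reach D + (P − D)/2. Because that target moves with P, a smaller recovery can have the same half-time. We therefore also need

P − B = r(20 min) − r(5 min).

Fit the phases separately, since forcing P to equal B erases this quantity.

Next, assume that stress creates extra NADP+ through NAD kinase and that folate cycling reduces it. A late block would leave the extra oxidised, lowering P. Prolonged methotrexate, assumed to inhibit the kinase too, would prevent the extra from forming. This account is likely but unproven, and compensation or a baseline shift could also hide the deficit.

The outcome holds regardless: late addition lowers the plateau without detectably changing half-time, and co-treatment removes the drop. Dose at hour seven and compare P − B against vehicle.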